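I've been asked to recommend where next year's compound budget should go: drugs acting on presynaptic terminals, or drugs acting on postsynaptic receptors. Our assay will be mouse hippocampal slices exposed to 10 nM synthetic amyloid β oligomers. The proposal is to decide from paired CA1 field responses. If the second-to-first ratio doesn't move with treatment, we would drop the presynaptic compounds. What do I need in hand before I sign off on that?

The whole purchase rests on a flat ratio meaning flat release, and in this preparation I can't rely on that. Low oligomer doses can raise release at CA3-CA1 synapses without shifting the standard ratio. I could end up discarding compounds aimed at a real effect.

What I need most is an optical measurement that bypasses AMPA receptors. I'll ask for FM1-43 imaging in oligomer and vehicle slices, cut at 300 µm and kept at 35°C. The ACSF needs 2 mM calcium and 1 mM magnesium, plus 10 µM NBQX and 50 µM APV. Dye goes on at 20 µM for 3 minutes, stays through 1,200 stimuli at 10 Hz, and comes off 2 minutes later. We'll rinse for 15–20 minutes with 0.2 mM ADVASEP-7, then destain every slice at 10 Hz, imaging at 15-second intervals. Half-life is my readout, and shorter means more release.

I also want supporting recordings with 100 µM cyclothiazide in both groups, since inhibiting desensitization with this drug can reveal a fall in the ratio. That means pairs 25 ms apart at 0.067 Hz, at least 10 stable minutes, then oligomers or vehicle and another measurement 30 minutes later. I'll take slope two over slope one. Time-matched slices without the drug will show drift.

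Since labs differ on what cyclothiazide does to control slices, I'll check ours before and 10 minutes into the drug, with time-matched solvent alongside. Given a rise, I'll test whether oligomers blunt it. Without one, I won't blame desensitization. The drug could also alter release, inhibition or oligomer action, so these recordings can't decide the budget.

I'll hold the order until the drug-free imaging is done, and keep the presynaptic compounds on it if the half-life shifts in either direction.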